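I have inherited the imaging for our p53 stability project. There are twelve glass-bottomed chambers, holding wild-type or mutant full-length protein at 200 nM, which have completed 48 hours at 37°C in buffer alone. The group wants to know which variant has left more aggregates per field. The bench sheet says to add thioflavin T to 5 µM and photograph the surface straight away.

I will stain every chamber at the same 5 µM, as written, and image each after the same short delay. Would less dye be safer? That matters when thioflavin T accompanies dilute p53 during assembly, where 10 µM can suppress aggregation and I would start at 1 µM. These samples spent their 48 hours in buffer alone, so the dye had no chance to affect their growth. Lowering it could simply cost me dim particles. I will keep the exposure and threshold fixed, include a stained buffer blank, and compare counts per field.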